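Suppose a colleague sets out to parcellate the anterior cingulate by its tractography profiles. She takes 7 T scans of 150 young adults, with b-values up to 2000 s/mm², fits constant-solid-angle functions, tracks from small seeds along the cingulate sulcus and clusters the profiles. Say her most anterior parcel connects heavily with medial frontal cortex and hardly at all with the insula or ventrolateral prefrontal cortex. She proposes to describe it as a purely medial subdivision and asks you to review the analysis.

The description is premature. Macaque tracing shows both lateral routes, but human tracking with this model often misses them, because anterior–posterior orientations dominate deep frontal white matter and prevent lateral travel. Her clusters could partly reflect where streamlines get through. She should proceed as follows.

1. Track from a 5 mm diameter seed on the white matter surface at the sulcus tip, with her usual constraints. Reliable appearance of both routes would justify keeping the uncorrected tracking. Otherwise, continue.
2. In the coronal slice at the tip, draw a horizontal line from the top of the orbitofrontal cortex to the cingulate surface. Build a square upward from it, extend this equally forward and backward into a cube, and retain only white matter.
3. Align subjects so that both voxels and orientations correspond. Order-6 functions sampled on 362 shared directions will serve.
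4. Compute the across-subject standard deviation for each voxel v and direction d. Inside the region, in each native space, convert amplitudes with F′(v,d) = F(v,d)/SD(v,d). Floor near-zero SDs and restore each voxel's total amplitude as precautions. This division is the decisive step, and should recover the insular route in roughly nine in ten people who lack it.
5. Retrack with unchanged settings, probabilistically for densities and deterministically to inspect trajectories. Dorsal seeds should also gain dorsolateral prefrontal connections, so all the profiles need recomputing.
6. Test selectivity, since the division might just flatten the functions. Flatten the same region in a separate run, and count streamlines to the insula, ventrolateral prefrontal cortex and a lateral target that tracers show is weakly connected. Use reweighting if it is more selective. If flattening does equally well, try a sharper model or higher b-values. If no comparison is possible, reweight only for tracer-supported routes.

She should then cluster again, report the corrected and uncorrected parcellations, and ground her account of the parcel's connections in macaque anatomy.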